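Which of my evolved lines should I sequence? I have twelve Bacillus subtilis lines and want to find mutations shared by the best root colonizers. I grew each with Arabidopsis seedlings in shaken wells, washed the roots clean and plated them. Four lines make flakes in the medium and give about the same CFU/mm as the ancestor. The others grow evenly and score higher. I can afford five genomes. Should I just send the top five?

Hold the order, because the four flaky lines could be your best colonizers. Aggregating Bacillus can coat a root in thick biofilm that mostly tears away during washing. Your counts describe what stayed on, so you could end up finding mutations for wash resistance alone.

Repeat the 48-hour colonization with two sets of at least six seedlings per line, plus spares. Give every root just two slow dips in fresh medium, even if flakes remain. Photograph the spares before and after dipping.

Plate one set. Move each seedling of the other into fresh medium beside a sterile seedling, with no added bacteria. After 48 hours at about 90 rpm, dip and harvest the new root. For both sets, vortex roots with glass sand in 1 mL of saline for five minutes, and check dispersal microscopically before plating.

Rank mean log CFU/mm for each assay. If the rankings conflict and the photographs show heavy shedding, let spread to the new root weigh more in your sequencing choice. Support for this comes from one Bacillus lineage, so your own photographs matter.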